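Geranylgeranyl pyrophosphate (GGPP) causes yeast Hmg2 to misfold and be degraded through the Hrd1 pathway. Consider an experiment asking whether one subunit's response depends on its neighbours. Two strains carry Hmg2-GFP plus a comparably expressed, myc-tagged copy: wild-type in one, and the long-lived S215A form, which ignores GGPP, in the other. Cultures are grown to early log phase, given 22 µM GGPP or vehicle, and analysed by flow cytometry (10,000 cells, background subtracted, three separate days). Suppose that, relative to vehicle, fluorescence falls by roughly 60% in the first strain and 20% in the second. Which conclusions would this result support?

The useful feature of your design is that the fluorescent protein is identical in both strains. Only its unlabelled partner changes, so a different response has to come from something that partner does to the reporter or to the cell.

One possibility is that a long-lived Hmg2 ties up the Hrd1 machinery and protects the reporter indirectly. To shrink the loss from 60% to 20%, it would have to cut the extra degradation severalfold, roughly fourfold on a simple exponential estimate. That is unlikely here. Your first strain carries a comparable amount of extra Hmg2, and that wild-type copy is the one that misfolds and competes for Hrd1 when GGPP arrives. S215A is stable because it fails to become a good substrate, so it should place less demand on the pathway.

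The mutant might instead soak up GGPP, but it would have to remove most of the available ligand while a similar amount of wild-type protein did not. With 22 µM supplied in the medium and only one extra Hmg2 construct, that is also implausible. The matched copy likewise accounts for the myc tag and the added reductase activity.

The result would therefore support the conclusion that S215A acts in trans, making wild-type Hmg2-GFP substantially less responsive to GGPP. Since Hmg2 forms multimers, the likeliest explanation is that subunits in mixed complexes influence one another's response. The remaining 20% fall fits this, as some reporter should assemble only with other wild-type subunits, although partial protection of mixed complexes would look the same. Fluorescence alone does not establish direct contact, stoichiometry, or whether the block lies at misfolding or at subsequent recognition. Co-immunoprecipitation and limited proteolysis of the reporter would address contact and folding if you want to take the mechanism further.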